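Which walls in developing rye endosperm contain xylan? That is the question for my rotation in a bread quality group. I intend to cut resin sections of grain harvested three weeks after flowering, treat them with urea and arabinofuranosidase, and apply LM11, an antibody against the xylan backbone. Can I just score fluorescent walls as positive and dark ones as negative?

**Best answer:** Compare pretreatments before scoring any negatives. In oat resin sections about 26 days after panicle emergence, arabinofuranosidase leaves three to four layers below the aleurone, the endosperm's outer layer, nearly dark with LM11, whereas NaOH makes them bright. If rye shares that behavior, you would score hidden xylan as missing.

Take adjacent urea-treated, washed sections. At room temperature, give one 0.05 M NaOH for 90 minutes, one arabinofuranosidase (1 mg/mL in phosphate-buffered saline) for an hour, and one buffer alone. Wash until neutral, block, label and image identically. Digest an additional NaOH-treated, washed section with xylanase (1 mg/mL, one hour) before blocking.

**Comment:** What is the alkali actually doing? Would a different explanation change your advice?

**Reply:** In oat it probably strips acetyl groups, though it might instead loosen xylan from neighboring polysaccharides. The comparison is valid under either explanation. If the enzyme and NaOH maps agree, skip NaOH for this rye stage. If labeling survives xylanase, sort out specificity first. If NaOH fills dark walls and xylanase clears them, score from the NaOH sections.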